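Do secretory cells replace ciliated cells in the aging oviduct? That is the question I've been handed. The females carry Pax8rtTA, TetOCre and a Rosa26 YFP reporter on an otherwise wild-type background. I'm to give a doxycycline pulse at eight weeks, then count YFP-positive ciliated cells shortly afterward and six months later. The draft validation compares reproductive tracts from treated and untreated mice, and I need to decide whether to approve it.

This is the driver that recombines in thymic epithelium without doxycycline. That matters when the animal also carries an allele that could hurt it there. With T121, for instance, the thymus enlarges enough to be fatal.

The only conditional allele in my mice is YFP. Fluorescent thymic epithelium does no harm and contributes no cells to the oviduct, so it can neither shorten the chase nor alter my counts. The reproductive tract is the right place to validate.

I'll section treated tracts soon after the pulse and co-stain for secretory and ciliated markers to establish which cells start out labeled. Never-treated females collected at both ages will show whether any oviduct label accumulates without induction, and Cre-negative reporter littermates will set the imaging background. If the pulse fails to label the oviduct, I'll fix that and repeat it.

I'm approving the draft with its current tissue list. Once treated secretory cells are labeled and the early untreated tracts are clear, I'll carry on with the six-month chase.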